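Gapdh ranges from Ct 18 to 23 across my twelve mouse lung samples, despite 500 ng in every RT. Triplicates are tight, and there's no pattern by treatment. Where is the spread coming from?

The spread most likely comes from the RNA, with uneven degradation my first suspect. Five cycles is about 32-fold, far more than Gapdh normally varies between lungs, and tight qPCR triplicates only clear the steps after cDNA synthesis. Degraded RNA still reads as 500 ng, but yields little amplifiable cDNA, especially with oligo(dT) priming.

Next comes inhibition from phenol, guanidine, ethanol or heme carried over from bloody tissue. The third possibility is that some reactions received much less than 500 ng, since genomic DNA and phenol both inflate NanoDrop readings.

To separate these, take the two earliest and two latest samples, run them on a TapeStation or gel, and remeasure them with an RNA-specific Qubit assay. Then repeat the RT from one master mix at 500 and 50 ng, with no-RT controls, and assay Gapdh alongside Hprt or Tbp. Dilute the RNA for this test, because diluting cDNA won't reveal RT inhibition.

Smearing or loss of 28S in the late samples means degradation, so extract again from 20 to 30 mg of tissue, kept frozen until it is homogenized in lysis buffer. If tenfold less RNA costs much less than 3.3 cycles, you have inhibition, which a column cleanup with an extra wash and dry spin should fix. If Qubit reads far below NanoDrop, treat with DNase, clean up and set your input by Qubit. If the spread simply disappears, the original RT was at fault, and you should remake all twelve together. Should only Gapdh vary, replace it with two stable references.

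Before any bench work, sort the Cts by dissection order and extraction batch, which may expose a delay or a thaw. If the RNA is degraded and no tissue remains, use random hexamers and amplicons under 100 bases, and exclude the worst samples. I wouldn't normalize away the present spread, because your targets may not have suffered equally.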